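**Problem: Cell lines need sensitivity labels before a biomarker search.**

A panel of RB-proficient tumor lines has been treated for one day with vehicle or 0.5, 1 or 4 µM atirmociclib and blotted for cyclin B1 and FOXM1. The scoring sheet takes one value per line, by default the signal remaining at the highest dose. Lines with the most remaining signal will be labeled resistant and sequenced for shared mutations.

**Cause of possible errors:** Cyclin B1 and FOXM1 levels depend on cell-cycle position, so cells stalled in G2/M can give strong bands without dividing. Atirmociclib favors CDK4 over CDK2 and CDK1 by roughly 200- to 300-fold, a margin that micromolar doses may exhaust. A sensitive line can therefore lose these proteins at middle doses, partly regain them at 4 µM and be mislabeled resistant.

**Remedy:** Inspect every dose before scoring. Where the signal dips and rises, repeat with replicate twofold dilutions extending below 0.5 µM, and do not impose a falling curve. Turning points can differ among lines and proteins.

Measure DNA content, phospho-RB and growth in parallel. Call a line sensitive when lower doses reduce phospho-RB and arrest it in G1. A rebound with G2/M accumulation and continued growth inhibition suggests additional targets. Recovering growth warrants investigating escape or lost exposure.

**Confirmation:** The responsible kinase is unidentified, so check the usable range with a more selective inhibitor and an RB-deficient line. Exclude doses that substantially inhibit that line from the CDK4 sensitivity score.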